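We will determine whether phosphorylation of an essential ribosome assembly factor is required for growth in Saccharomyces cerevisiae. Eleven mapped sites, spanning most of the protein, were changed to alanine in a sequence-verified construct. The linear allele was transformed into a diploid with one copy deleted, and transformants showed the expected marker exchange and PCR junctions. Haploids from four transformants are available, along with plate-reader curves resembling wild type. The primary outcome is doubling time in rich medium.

Doubling times will be interpreted only after the whole gene is sequenced from each final haploid. Correct marker exchange and junctions cannot exclude loss of substitutions through recombination or repair with the diploid's wild-type copy, and such loss favors normal growth. Only strains with all eleven changes will count as complete mutants, and reverted sites will be classed as untested. If losses persist, we will test deletion haploids carrying the full allele, under its own promoter, on a centromeric plasmid. These will be resequenced and compared with haploids carrying the wild-type gene on that vector.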